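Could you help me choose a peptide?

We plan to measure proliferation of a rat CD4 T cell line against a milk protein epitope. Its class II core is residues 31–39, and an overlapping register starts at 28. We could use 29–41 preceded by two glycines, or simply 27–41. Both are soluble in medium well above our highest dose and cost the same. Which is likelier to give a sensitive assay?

Reply.

People usually worry about solubility when choosing peptide ends, but both of yours dissolve with room to spare. I would look instead at the replacement of natural neighbours with filler. Recognition often depends on adjoining material that makes extra contacts or keeps the target in shape, so a stripped version binds poorly. Some nanobodies show this starkly: one can detect histones H2A and H2B together while missing each purified protein.

Your core could similarly depend on residues 27 and 28. The glycine design removes the other register's first anchor, but it may also blunt the response you want, leaving you to underrate the line.

In mouse hybridomas, native residues at these positions, called P-4 and P-3, can improve potency severalfold, probably by helping the peptide stay on MHC. Glycines can still leave it three- to fourfold weaker, and losing the native residues can outweigh any relief from competition. That rests on little evidence, and for rat it is only a suspicion. Choose native 27–41 as the default, overlap included. To settle it, titrate both designs beside a longer native peptide with matching terminal chemistry. Switch only if the glycine version repeatedly preserves both half-maximal dose and maximal proliferation.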